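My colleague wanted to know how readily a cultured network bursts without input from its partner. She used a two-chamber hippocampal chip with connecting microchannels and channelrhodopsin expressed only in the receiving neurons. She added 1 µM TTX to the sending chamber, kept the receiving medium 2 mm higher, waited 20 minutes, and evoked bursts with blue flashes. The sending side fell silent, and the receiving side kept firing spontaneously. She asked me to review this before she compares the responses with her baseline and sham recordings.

Her choice of TTX is sound. It becomes risky when the test stimulus must travel along the sending neurons' axons in the microchannels, where seepage could block conduction. In that case, CPP and CNQX on the sending side would be the better silencer. Here, light excites the receiving neurons directly, so the stimulus does not depend on the incoming axons at all. Silencing those axons serves her purpose. She should proceed as planned, counting spikes after each flash and comparing them with baseline and sham.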